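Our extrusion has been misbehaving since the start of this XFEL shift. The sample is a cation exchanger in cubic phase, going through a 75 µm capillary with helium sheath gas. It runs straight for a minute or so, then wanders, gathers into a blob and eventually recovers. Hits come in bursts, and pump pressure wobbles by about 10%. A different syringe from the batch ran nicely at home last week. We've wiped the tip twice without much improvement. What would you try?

My best bet is that the sheath gas isn't holding the stream straight, so it curls back and sticks to the tip. Uneven sample comes next. A 10% wobble argues against a serious clog.

1. Raise the helium in small steps at fixed sample flow, watching each setting for three minutes or so. Back off if the stream whips or breaks. If it still curls, raise the sample flow by 30 to 50%.
2. Meanwhile, compare the video, pressure and detector images. Pressure building before each blob and dropping on recovery suggests lumps or a partial blockage. No correlation points to gas or the tip.
3. If gas doesn't help within 15 minutes, load another syringe. Check the old material for cloudiness, bubbles or free liquid. Remix gently through a coupler, and if it is runny, add host lipid a few percent at a time until clear and stiff. Check that the crystals survive.
4. If you're in vacuum and see sharp lipid rings, evaporative cooling is crystallising the lipid, which a test in air would miss. For monoolein, blend in some 7.9 or 9.7 MAG.
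5. If it always bends the same way, replace the nozzle, as it may be chipped or off centre. For repeated blockages, try 100 µm, accepting more background and sample use.

Keep recording throughout, since the bursts should be usable for a static structure. Flag them if this is pump-probe, because uneven speed compromises the illumination.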